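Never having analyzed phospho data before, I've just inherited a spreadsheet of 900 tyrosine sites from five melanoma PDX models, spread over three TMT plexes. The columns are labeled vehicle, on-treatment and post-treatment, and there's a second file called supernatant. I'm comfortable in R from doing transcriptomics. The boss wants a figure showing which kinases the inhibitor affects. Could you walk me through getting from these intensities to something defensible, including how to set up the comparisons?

Use limma, much as you would for expression data, then infer kinase activity from substrate changes.

1. Get the channel map, including any pooled reference, and confirm how long dosing lasted and when post-treatment samples were collected. The supernatant is probably the phosphotyrosine IP flow-through, used as a loading control, but check.
2. Remove contaminants, keep sites with localization probability above 0.75, and flag peptides shared with mouse. Set zeros to NA and take log2.
3. Subtract each channel's supernatant median log2 intensity, centered within its plex. Normalizing on the phosphosites themselves can erase widespread inhibition.
4. Keep sites measured in at least two plexes, without imputing missing plexes.
5. With replicate mice, fit model-by-condition groups and average contrasts across models. Otherwise use ~ model + condition. Add plex only if models span plexes, and use eBayes(trend=TRUE).
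6. Make on-treatment versus vehicle your primary contrast, at 5% FDR. Post-treatment versus vehicle shows persistence, and post-treatment versus on-treatment shows recovery. Don't use post-treatment as a baseline, since with some inhibitors suppression can outlast a long course by weeks.
7. Score kinases from the moderated t statistics using decoupleR with OmniPath substrates, requiring about five sites each. If coverage is thin, show activation loop sites directly.

For the figure, draw a heatmap of log2 changes against each model's same-plex vehicle, grouped by kinase, with scores alongside. Check that the known target falls first. Label the result inferred activity, since related kinases share substrates and downstream effects resemble direct inhibition.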